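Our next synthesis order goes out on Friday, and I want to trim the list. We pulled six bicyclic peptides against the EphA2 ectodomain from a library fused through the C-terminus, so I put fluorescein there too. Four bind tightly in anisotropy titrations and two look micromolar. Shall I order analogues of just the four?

Keep all six for now. An end that tolerated phage can still be a bad place for fluorescein, whose different chemistry can make a nanomolar binder read as micromolar. Your curves describe only the conjugates.

Use Friday's order for unlabelled copies of all six, adding N-terminally labelled versions of the weak pair if affordable. Much tighter binding after moving the dye points to interference. Rank the unlabelled peptides by surface plasmon resonance, and drop only those that remain weak. How commonly dyes mislead like this is unclear, so check directly.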